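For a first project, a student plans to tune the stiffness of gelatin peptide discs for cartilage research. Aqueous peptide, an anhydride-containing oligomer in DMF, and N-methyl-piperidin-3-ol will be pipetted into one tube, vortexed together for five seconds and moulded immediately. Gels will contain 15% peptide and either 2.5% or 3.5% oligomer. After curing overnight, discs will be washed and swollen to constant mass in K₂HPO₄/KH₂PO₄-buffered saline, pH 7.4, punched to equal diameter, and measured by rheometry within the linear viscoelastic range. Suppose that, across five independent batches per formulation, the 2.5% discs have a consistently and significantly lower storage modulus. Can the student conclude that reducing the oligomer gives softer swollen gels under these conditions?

The first place your student could lose control of the comparison is the mixing tube. Anhydrides react quickly with peptide amines and also hydrolyse in water, so some oligomer will never form cross-links, and five seconds of vortexing could leave local unevenness. Erratic mixing, though, would scatter the results, whereas you have a consistent difference across five independent batches per formulation. Any reproducible competition between cross-linking and hydrolysis is part of how each recipe behaves. The same goes for the shift in the ratio of base to anhydride when the oligomer is reduced.

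During washing, DMF, base and unattached peptide leave the discs. The 2.5% gels may lose more peptide and take up a different amount of water, so the final solids contents need not match. That would matter if the student claimed a particular cross-link density or mechanism. For a claim about swollen stiffness, these are simply routes by which the oligomer content has its effect. The carboxylates formed from the anhydrides make swelling sensitive to pH and salt, but both groups reach constant mass in the same buffered saline, so unequal equilibration or rapid ongoing degradation is an unlikely explanation.

At the rheometer, punching after swelling has removed the diameter difference, thickness enters the calculation through the gap, and testing within the linear viscoelastic range avoids strain damage. Slip or poor contact can distort a modulus, but with ordinary, consistent loading there is no evident reason for either to single out the 2.5% discs in every batch. The direction also makes physical sense, since less cross-linker at the same peptide content usually gives fewer load-bearing connections.

So yes, an artefact is unlikely to account for this result. The student can proceed as planned and conclude that reducing the oligomer from 3.5% to 2.5% gives softer swollen gels under these conditions.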